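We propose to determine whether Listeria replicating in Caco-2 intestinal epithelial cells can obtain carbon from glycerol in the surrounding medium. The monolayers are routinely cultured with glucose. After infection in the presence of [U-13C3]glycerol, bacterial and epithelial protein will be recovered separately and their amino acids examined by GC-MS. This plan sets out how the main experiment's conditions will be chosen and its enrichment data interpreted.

A pilot will decide whether the labelling medium contains glucose. In J774A.1 macrophages, Listeria can use supplied glycerol, yet no label reaches host or bacterial amino acids when 2.5 mM glucose accompanies it. We do not know whether this extends to Caco-2 cells, so a negative result in routine medium alone would not answer our question.

Glucose-grown monolayers will be changed, just before infection, to 20 mM labelled glycerol either with the routine glucose concentration or with none. An unlabelled infection will define background. At six hours we will assess alanine and aspartate enrichment, epithelial viability and bacterial counts. The pilot can show whether glucose affects labelling, though not how.

Three rules will govern the next step:

1. Should both arms stay at background, we will verify the tracer, the assay and the condition of the cells, without treating interference as excluded.
2. Should the bacteria label adequately with glucose, the main experiment will include it.
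3. Should they label only in its absence, with viability preserved, we will omit it for those six hours and report glycerol use in glucose-deprived Caco-2 cells.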